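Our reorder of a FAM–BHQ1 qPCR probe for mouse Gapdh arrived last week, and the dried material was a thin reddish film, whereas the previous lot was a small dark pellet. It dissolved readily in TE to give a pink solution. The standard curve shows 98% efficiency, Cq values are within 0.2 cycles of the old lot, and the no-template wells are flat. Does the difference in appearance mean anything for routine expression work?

No, the new lot is fine to use. Whether an oligo dries as a film or a pellet depends on the volume, residual salt and drying conditions, and the same material looks much darker when compact than when spread thin. Pink is also a normal solution colour for this probe, and comes mainly from the BHQ1.

Your qPCR results are the test that counts. An efficiency of 98%, flat no-template wells and Cq values within 0.2 cycles of the old lot show that it performs equivalently, as a difference that small is within ordinary pipetting and run variation. Keep the same probe concentration and cycling conditions, and record the lot change along with that comparison. Where convenient, run samples you'll compare directly with the same lot, or carry a shared calibrator cDNA across plates if a study spans both.

For storage, keep the stock in TE at −20 °C, typically at 100 µM, and make small 10 µM working aliquots to limit freezing and thawing. Protect them from light, since FAM bleaches. If a future order also arrives as a film, spin the tube before opening it and vortex well after adding the TE, because some of the material can dry partway up the wall.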